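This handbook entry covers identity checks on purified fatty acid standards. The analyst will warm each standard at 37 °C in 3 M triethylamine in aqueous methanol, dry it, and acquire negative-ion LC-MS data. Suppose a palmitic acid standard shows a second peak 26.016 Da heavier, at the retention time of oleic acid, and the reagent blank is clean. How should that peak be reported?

1. Assign the peak as usual. Acetaldehyde in concentrated triethylamine adds this same mass to peptides, but these fatty acids have no amino or other aldehyde-reactive group, so no scavenger or alternative-base control is needed.
2. Check the mass and retention time against authentic oleic acid, because oleic acid is 26.016 Da heavier than palmitic acid.
3. Review the blank, because solvents and plasticware can contribute fatty acids.
4. With a match and a clean blank, report an impurity consistent with oleic acid, and quantify it against a calibration curve.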